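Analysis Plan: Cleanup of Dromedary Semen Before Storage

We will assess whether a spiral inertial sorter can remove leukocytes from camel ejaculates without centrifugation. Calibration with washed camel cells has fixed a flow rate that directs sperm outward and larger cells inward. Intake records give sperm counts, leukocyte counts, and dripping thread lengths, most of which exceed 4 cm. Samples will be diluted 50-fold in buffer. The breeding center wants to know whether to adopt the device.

Threads above 4 cm in unwashed samples mean that the washed-cell calibration may not predict initial performance. Gel-like material is suspected of outlasting dilution and diverting large particles into an undisturbed sperm stream. Because this is unverified in camels, we will examine it directly.

The primary endpoint will be carryover after four passes, with the outer output recirculated and the inner discarded at constant flow. Passes one and two will be regarded mainly as conditioning. Judging the device there could wrongly reject it, while judging by sperm recovery could wrongly accept a contaminated product.

Test aliquots will contain fluorescent 10-µm beads. For each pass, c will equal beads collected outward divided by beads loaded. We will report c1 × c2 × c3 × c4 without fitting a common value, alongside sperm recovery and stained leukocyte counts. Imaging will establish when the beads regain the inner wall.

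Starting volumes will exceed sixteen dead volumes to allow four halvings. Samples that never refocus will be reported and repeated at greater dilution.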